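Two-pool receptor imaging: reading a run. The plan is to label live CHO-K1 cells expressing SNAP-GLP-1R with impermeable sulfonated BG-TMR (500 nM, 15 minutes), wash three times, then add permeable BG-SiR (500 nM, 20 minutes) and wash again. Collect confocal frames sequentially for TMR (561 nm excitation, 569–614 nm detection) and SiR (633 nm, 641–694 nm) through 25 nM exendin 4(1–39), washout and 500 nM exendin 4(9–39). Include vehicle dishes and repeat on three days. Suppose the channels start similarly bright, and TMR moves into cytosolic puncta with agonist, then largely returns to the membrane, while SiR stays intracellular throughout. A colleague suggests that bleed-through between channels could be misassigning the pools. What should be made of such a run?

The obvious reading is that receptors initially at the surface internalise with agonist and largely recycle after washout and antagonist, while those initially inside stay there.

For bleed-through to undo this, one dye would have to supply much of the signal in the other's channel. TMR absorbs almost nothing at 633 nm, so it is essentially dark during the SiR frame. SiR is weakly excited at 561 nm, but its emission peaks near 670 nm and is negligible at 569–614 nm. Sequential acquisition keeps TMR's red emission tail out of the SiR image, and the similar starting brightness gives no reason to expect a tiny leak to dominate either channel.

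The images agree. TMR leaking into the SiR channel would produce a membrane outline that fades and returns, while SiR leaking the other way would add a persistent internal signal and could not create the round trip.

The original reading holds. The surface pool internalises and largely recycles, and the intracellular pool shows no detectable movement to the membrane during the run.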